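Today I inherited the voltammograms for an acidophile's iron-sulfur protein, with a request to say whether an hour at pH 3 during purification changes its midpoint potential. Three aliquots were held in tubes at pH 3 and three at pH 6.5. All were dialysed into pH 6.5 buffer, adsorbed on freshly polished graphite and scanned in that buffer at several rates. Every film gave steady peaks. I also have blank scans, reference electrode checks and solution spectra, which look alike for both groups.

I need to be clear about where the protein met the acid. When a protein is acidified while sitting on an electrode, it can lose its wave for good despite being stable in solution, probably because its structure changes on the surface. That would call for fresh films and recovery tests to find the usable range. These aliquots met the acid in tubes and were back at pH 6.5 before they touched graphite. No film experienced an acid step, so I can make the ordinary comparison.

First, I will use the reference checks to put all potentials on one scale and confirm that the runs shared the same temperature. Reference drift deserves the most care, since it could easily mimic a small treatment effect.

Second, I will choose the same settled cycle from each recording and subtract the charging baseline, using the blanks as a guide.

Third, I will check that peak current is proportional to scan rate, as expected for an adsorbed couple, and select a slow rate at which the peak separation is small.

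Fourth, I will calculate each midpoint as Em = (Epa + Epc)/2, where Epa and Epc are the anodic and cathodic peak potentials. I will also look for broadening or shoulders that might indicate a second population. Peak areas vary with how much protein adsorbs, so I will not read modest differences between films as damage.

Finally, I will take one midpoint per aliquot, subtract the untreated mean from the acid-treated mean, and give a 95% confidence interval using Welch's method. Repeated scans of one film do not count as independent samples.

If the interval is narrow and includes zero, I will report no detectable lasting shift from the purification step, as measured at pH 6.5. If it excludes zero, I will report the shift and its size. The existing files are enough to do this.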